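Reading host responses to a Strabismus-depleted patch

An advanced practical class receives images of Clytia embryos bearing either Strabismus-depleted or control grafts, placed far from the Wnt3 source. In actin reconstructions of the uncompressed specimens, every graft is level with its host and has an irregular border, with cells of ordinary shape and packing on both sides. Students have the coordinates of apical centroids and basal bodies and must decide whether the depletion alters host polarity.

Host polarity can respond to the physical state of a graft as well as to its gene activity. When donor tissue protrudes, forms a rosette or becomes ringed by elongated cells, it can serve as an aboral pole without any knockdown. The reconstructions here show none of these features. All the grafts can therefore enter the standard comparison with controls.

For each cell, subtract the centroid coordinates from those of the basal body and take atan2(Δy, Δx). Tally displacements shorter than 1 µm separately as unpolarised. Obtain circular means and spreads for the patch and its oral, lateral and aboral surroundings, then compare treatments with each embryo counted once.

A consistent difference can be read as an effect of the depletion. The expected pattern is reversal on the aboral side with normal oral and lateral neighbours, although the patch itself may look nearly normal. That expectation has only modest support, so students should check its consistency across embryos. These grafts are also distant from Wnt3, making masking by the source unlikely.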